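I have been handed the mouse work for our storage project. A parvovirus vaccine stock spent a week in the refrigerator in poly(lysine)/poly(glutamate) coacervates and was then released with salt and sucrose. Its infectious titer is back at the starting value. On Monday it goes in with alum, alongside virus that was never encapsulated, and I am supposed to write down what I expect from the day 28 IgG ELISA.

First I will record a prediction of lower IgG in the coacervate group. Full infectivity shows that the virus can enter cells, but leftover polypeptides could still hide antibody epitopes or occupy the alum. I should count the poly(lysine) as probable interference and expect no adjuvant bonus. The evidence is thin and the mechanism unproven, so I cannot name a fold drop. To check, I will match antigen and alum doses, add free-virus groups in release solution with and without polypeptides, and compare geometric mean titers.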